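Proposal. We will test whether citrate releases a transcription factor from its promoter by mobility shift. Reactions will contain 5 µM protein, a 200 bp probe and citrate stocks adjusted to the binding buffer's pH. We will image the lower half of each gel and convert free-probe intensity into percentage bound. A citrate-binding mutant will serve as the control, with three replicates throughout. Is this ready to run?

Review. Many readers would worry about acidification, but the matched pH deals with that. My concern is the conversion of an undivided remainder into an amount of one species. Whatever else lies in that remainder gets counted too. Seaweed chemists overestimate alginate in this way when they weigh a calcium precipitate that also holds other polysaccharides.

Your percentage bound would include any DNA in nonspecific aggregates, which stay in the wells or never reach the gel. If citrate prevents their formation, you will see a persuasive dose response and may attribute all of it to reduced promoter affinity.

Please revise before running. A ligand can liberate probe by stopping precipitation while leaving affinity almost untouched, and your mutant would fail to respond in both cases because both start with citrate binding. First titrate protein against unrelated DNA of similar length. If both DNAs vanish without discrete bands, suspect aggregation. Image entire lanes and report free probe, complex, smear, wells and the missing fraction, all relative to DNA alone. Add solution titrations after centrifugation, and reserve the claim of weakened binding for a Kd increase that clearly exceeds replicate scatter and the effect of a nonbinding analogue.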